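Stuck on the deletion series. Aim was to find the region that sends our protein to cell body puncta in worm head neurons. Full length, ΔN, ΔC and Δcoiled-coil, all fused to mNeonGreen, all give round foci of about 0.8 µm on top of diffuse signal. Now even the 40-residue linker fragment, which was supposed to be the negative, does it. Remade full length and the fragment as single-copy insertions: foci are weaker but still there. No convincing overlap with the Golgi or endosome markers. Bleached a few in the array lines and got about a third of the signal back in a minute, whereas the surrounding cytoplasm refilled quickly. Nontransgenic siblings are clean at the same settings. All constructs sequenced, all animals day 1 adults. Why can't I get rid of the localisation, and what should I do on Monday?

The likeliest explanation is that mNeonGreen is making the foci, since it is the one part every construct shares. Although monomeric in vitro, it can form foci of this size by itself in worm head neurons, and single-copy expression weakens them without removing them. The limited recovery fits an aggregate, though stable structures or material enclosed in an organelle can behave similarly. Your clean siblings exclude ordinary autofluorescence, but don't control for the tag. I would stop making deletions for now.

1. On Monday, start the missing control, mNeonGreen alone with the same promoter, 3′ UTR and insertion site. Inject it as an array too, for an answer in about a week. If anyone nearby has a neuronal mNeonGreen fill, image that straight away. Compare the size and frequency of foci in unsaturated images of day 1 adults.
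2. In parallel, build full length, the fragment and a tag-only control with monomeric EYFP (mEYFP), which stays diffuse by itself even when overexpressed. Confirm that it carries A206K, since ordinary EYFP forms some foci. Monomeric GFP is a reasonable alternative. Compare tags at similar expression, ideally single copy. Avoid mCherry, which forms its own puncta in worm neurons.
3. Cross an existing line to a lysosomal membrane marker such as LMP-1. Degraded fusions can leave fluorescent tag in lysosomes, which your markers could have missed. A ring around each focus would support that over a cytosolic aggregate. Acid quenches mEYFP, so the swap alone won't distinguish the two.
4. Reanalyse your single-copy images, plotting the fraction of signal in foci against total cell brightness. If full length and fragment fall on the same curve, there is little evidence of specific targeting.

If mNeonGreen alone makes the same foci and the mEYFP fusions are diffuse, it is the tag, and the original localisation needs reassessing too. If only full length stays punctate with mEYFP, you have a real candidate pattern and can repeat the series with that tag. If both fusions stay punctate while free mEYFP is diffuse, the fragment may be sticky or carry a targeting signal, so delete it from full length and check which other constructs contain it.

Should everything form foci, lower the expression by tagging the endogenous gene with mEYFP. Immunostaining a small epitope knock-in, such as ALFA or HA, is then the best check that the puncta exist without a fluorescent protein.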